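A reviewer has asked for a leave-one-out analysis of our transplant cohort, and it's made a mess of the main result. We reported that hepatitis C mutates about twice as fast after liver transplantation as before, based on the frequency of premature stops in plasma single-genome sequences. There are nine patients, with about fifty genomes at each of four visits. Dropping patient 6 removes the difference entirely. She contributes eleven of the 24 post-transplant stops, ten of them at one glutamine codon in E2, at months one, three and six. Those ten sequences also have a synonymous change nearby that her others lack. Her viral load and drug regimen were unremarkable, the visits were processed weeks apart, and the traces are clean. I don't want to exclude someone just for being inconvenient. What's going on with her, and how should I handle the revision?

Patient 6 most likely carries one defective lineage that persists, probably because intact genomes in the same cells supply its missing proteins. The shared synonymous change points to common ancestry, since independent mutations at a hotspot would appear on different backgrounds. Your method assumes that each stop is a new, lethal event, so it has counted one mutation ten times.

The main alternative is carryover of an early amplicon, although separate processing makes that less likely. Build a tree of all your sequences. A cluster within her virus that accumulates differences over time supports persistence, whereas ten identical copies leave contamination open. Confirm by amplifying a fresh plasma aliquot, ideally from month six, with new reagents. Look for the lineage before transplantation too.

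For the revision, I would do the following:

1. Keep her in, and apply one rule to everyone: pool each patient's visits and count stops with the same position and substitution once, unless they clearly arose in different lineages. At your depth, chance matches are negligible outside hotspots, so first check for editing or a stop shared by many patients, and analyse any such sites separately. The rule takes her from eleven to two, and the post-transplant total from 24 to 15, before any other repeats are collapsed.

2. Add a sensitivity analysis that removes persistent lineages altogether, since they violate the lethality assumption. Removing hers leaves 14.

3. Recalculate the rates per available nonsense target, keeping identical genomes in the denominator, and compare them within patients, using an exact conditional Poisson test stratified by patient. Report the rate ratio and its interval.

4. Show the original, corrected and leave-one-out results alongside the per-patient counts, and state that the rule was adopted during review.

Expect the twofold claim to go. With so few events, the defensible conclusion will probably be that you found no clear increase but cannot exclude a moderate one. Change the abstract and title accordingly, and tell the editor directly that the reviewer's analysis exposed the problem.

If the lineage is confirmed, its persistence over five months deserves a figure of its own. If no plasma remains, describe persistence through complementation as the likely explanation. The counting correction is needed either way.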